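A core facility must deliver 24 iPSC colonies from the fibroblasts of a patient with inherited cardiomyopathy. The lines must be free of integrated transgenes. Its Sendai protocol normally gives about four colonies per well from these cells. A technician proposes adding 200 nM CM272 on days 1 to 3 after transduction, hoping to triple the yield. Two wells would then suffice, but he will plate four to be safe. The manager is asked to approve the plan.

**1. Does doubling the wells make the order safe?**

No. The treated wells may all be empty. CM272 induces type I interferon response genes in fibroblasts, and these probably suppress the RNA replication by which Sendai keeps supplying the factors. The drug only helps those factors bind chromatin, so its benefit disappears with them. Every treated well shares this risk, and twice zero is still zero. The manager should remove CM272 and plan from the untreated yield: 24/4 = 6 wells, plus a margin for ordinary variation. Moving the drug ahead of transduction is no assured remedy, because washout is untested and 48 hours of exposure already induces antiviral genes.

**2. How could the facility still benefit from the drug?**

It should switch to episomal plasmids, where a gain of around threefold is plausible. Inducible lentivirus also benefits, but it integrates and so fails this order's requirement.

Titrate first, beginning at 200 nM for 48 hours, and choose a dose that reduces the ratio of H3K9me2 to total H3 while sparing proliferation. There is little headroom, as about one and a half times that dose can halve growth. Transfect, then treat, keeping vehicle wells with the same donor and plasmids. Near day 30, calculate alkaline phosphatase-positive colonies divided by cells seeded for each group. Keep the delivery date, since the drug does not bring colonies forward.

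**3. How certain is the Sendai problem, and how could the technician check it?**

The evidence is limited, and interferon has not been proved responsible. He should measure OAS1, MX1 and MX2 in treated and vehicle cells. If they are induced, the combination belongs only in a side pilot, such as three wells per arm, that counts for nothing toward the order. He should follow vector RNA and viability through the first week. Loss of vector RNA from healthy treated cells would favor antiviral restriction over toxicity.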